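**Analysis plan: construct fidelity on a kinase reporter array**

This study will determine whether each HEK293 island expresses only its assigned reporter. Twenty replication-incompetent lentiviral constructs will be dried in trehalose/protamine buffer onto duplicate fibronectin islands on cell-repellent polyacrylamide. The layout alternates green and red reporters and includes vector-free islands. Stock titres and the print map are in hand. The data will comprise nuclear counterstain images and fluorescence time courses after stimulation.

**Eligible dishes.** The primary analysis will use dishes rinsed neither before seeding nor after attachment. Washing might seem to remove stray vector, but undisturbed vector largely remains in place, and rinses can increase transfer between islands.

Dishes will be held on ice and gently seeded on the day of printing at about 40% confluence. After resting for 30 minutes at room temperature, they will enter the incubator still in their seeding medium. Imaging will take place on day two or three, before detachable mounds form.

**Outcome.** For each dish, contamination will equal the number of fluorescent cells on vector-free islands divided by the number of nuclei there. Reporter islands will also be inspected for cells of the wrong colour. Pixels that disagree with their island's time course will receive less weight in averages.

**Contingency.** High contamination will prompt a review of liquid handling and overgrowth first. Because the harm from rinsing is sparsely documented and its size unknown, a rinse may be evaluated, but it will be adopted only if it outperforms unrinsed dishes printed alongside.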